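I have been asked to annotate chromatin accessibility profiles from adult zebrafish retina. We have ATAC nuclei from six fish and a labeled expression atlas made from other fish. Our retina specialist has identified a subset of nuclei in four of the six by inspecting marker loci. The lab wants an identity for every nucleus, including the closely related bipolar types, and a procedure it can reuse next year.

In unpaired data, a nucleus inherits the right name only if it lands near RNA cells of its own type. Alignment between the assays is therefore what I must protect. A classification loss on the atlas labels rewards separating RNA cells, without asking the nuclei to follow. That may be why adding one seldom helps and tends to hurt GLUE even on shared types, although the mechanism is unproven. My plan keeps the labels out until integration is finished.

1. I'll retain counts, because binarizing both assays is unlikely to help and often hurts.
2. I'll fit unsupervised GLUE using peaks and prior peak–gene links. Good paired retina data would make Bridge or GLUE's paired mode worth considering, but I wouldn't expect an advantage at around a thousand ATAC features per cell or fewer.
3. I'll fit a 30-neighbor classifier to the embedded atlas and apply it to the nuclei.
4. Any supervised version will use total loss = original loss + λ × RNA cross-entropy. Its control will be λ = 0, with the same seeds and readout.
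5. I'll calculate recall for each shared type among the specialist's nuclei and average those values. I'll pick λ on two fish and judge it on the other two. Supervision stays only if its advantage exceeds the seed-to-seed spread.

If accuracy disappoints, I'll rerun the annotated subset without types unique to one assay, and then with matched proportions too. Those checks need ATAC labels, so they are only diagnostics. I'll also correlate each type's expression with its gene activity over 2,000 variable genes, expecting weaker recall where agreement is low.

My expectations come from human and mouse tissue, and some methods, such as scDML, do benefit from supervision. The held-out fish will tell me whether our retina is an exception.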